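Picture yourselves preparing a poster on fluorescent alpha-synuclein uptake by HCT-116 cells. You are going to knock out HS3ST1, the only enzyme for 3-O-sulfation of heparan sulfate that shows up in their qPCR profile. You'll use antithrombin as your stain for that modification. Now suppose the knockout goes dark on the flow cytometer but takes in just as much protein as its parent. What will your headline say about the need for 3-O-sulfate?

Most of you would write "3-O-sulfation is dispensable," perhaps after repeating the stain to be safe. But a second stain asks the same narrow question. Knock out HS3ST1 in HCT-116 cells and antithrombin binding falls to background while most of the measured 3-O-sulfated heparan sulfate is still there. Just one measured structure is depleted. Your protein might use the others or ignore them, and this experiment can't tell you which.

So look at the sugar itself, with liquid chromatography-tandem mass spectrometry. You purify chains from the parent and the knockout, adding a standard to follow recovery, and you process plain medium beside them. You cut the chains with heparinases I and II, tag the pieces, and measure several 3-O-sulfated structures against carbon-13-labeled versions. If the medium gives a signal, chase down the source and repeat. Once it's clean, you may claim the loss of whichever structures went down.

What if there's no instrument time before the poster session? Then choose the headline your data support, and print "Alpha-synuclein uptake persists without HS3ST1 products."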